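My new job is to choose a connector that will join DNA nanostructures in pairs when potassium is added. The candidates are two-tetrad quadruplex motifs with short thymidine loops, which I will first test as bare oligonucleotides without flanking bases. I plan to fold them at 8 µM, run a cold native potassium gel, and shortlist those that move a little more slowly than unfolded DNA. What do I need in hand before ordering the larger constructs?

I must confirm in solution that each slow candidate really joins strands. Some of these motifs are mostly monomeric when dilute yet run just behind unfolded DNA beside multimers, so the gel could select a useless connector.

I'll transfer each into D2O and follow its imino NMR signals. Immediate, total loss means monomer, while several lasting overnight mean that multimer is present. Association at 400 µM may disappear at 8 µM, so I'll also melt at my working DNA and potassium concentrations, at 295 nm and 0.2°C per minute. I'll shortlist candidates showing both overnight signals and hysteresis.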